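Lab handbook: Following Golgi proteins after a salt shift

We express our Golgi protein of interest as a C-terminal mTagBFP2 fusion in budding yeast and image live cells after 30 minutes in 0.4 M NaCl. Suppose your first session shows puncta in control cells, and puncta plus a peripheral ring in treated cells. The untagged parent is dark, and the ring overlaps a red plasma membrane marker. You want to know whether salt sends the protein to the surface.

Such images can arise because many mTagBFP2 fusions give spurious plasma membrane signal that comes and goes between experiments. The dark parent excludes only autofluorescence, and the marker only locates the ring. The evidence for this artifact is qualitative and does not cover stress, so test your own construct.

1. Swap mTagBFP2 for GFP, keeping promoter, linker, terminus and copy number, so that only the fluorophore differs.
2. Image both strains together, with and without salt, on at least three days. Score the fraction of ringed cells per day, because pooling hides an intermittent signal.
3. Claim relocalization only if GFP rings also follow salt reproducibly. Report blue-only rings as a probable tag artifact, and draw no trafficking conclusion before testing.
4. Check the puncta separately, since they often remain usable. In three replicates of about 30 cells, count those overlapping a marker by more than half their area in one z-section. Divide by total puncta, using the sparser channel if brightness differs. Aim for above 44% with the intended compartment and below about 5% with others, grouping late Golgi with early endosomes.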